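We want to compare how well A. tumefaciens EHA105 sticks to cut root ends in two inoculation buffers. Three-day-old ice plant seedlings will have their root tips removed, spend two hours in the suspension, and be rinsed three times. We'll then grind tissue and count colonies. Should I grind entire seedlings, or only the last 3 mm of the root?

Sampling at a wound can mislead when the thing measured arises elsewhere. In these seedlings, EHA105 gives transgene expression mainly in cotyledons, so someone testing the cut root for it could miss a successful transformation.

That error requires a readout that depends on plant cells receiving and expressing DNA. Your colonies need neither step. They come from bacteria clinging to the piece you grind, and the cut end is the very surface you're asking about.

Use the last 3 mm, since entire seedlings would add bacteria from other surfaces. Keep the segment length and rinses identical between buffers, plate serial dilutions, and report colonies per root end.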